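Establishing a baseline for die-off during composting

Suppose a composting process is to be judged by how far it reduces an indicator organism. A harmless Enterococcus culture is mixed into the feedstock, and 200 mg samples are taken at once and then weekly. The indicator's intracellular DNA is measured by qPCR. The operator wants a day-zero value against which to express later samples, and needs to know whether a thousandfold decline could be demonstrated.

The largest decline that can be shown is the gap between the starting signal and the quantification limit. Poor extraction narrows that gap. Bead-beating washed compost whole recovers less DNA from newly added bacteria than separating the cells beforehand, and compost gives most when the separated cells are then lysed with the solids.

Begin by washing 200 mg for 5 minutes in 1800 µL of PBS containing 5 mM EDTA. Centrifuge for 10 minutes at 500×g and reserve the liquid. Resuspend the residue in 200 µL of 0.125% trypsin for 5 minutes, then add 50 µL of 0.125% trypsin inhibitor for a further 5. Centrifuge as before. Combine the two liquids and collect their cells at 10,000×g for 30 minutes. All centrifugation is at 4 °C. Finally, reunite this pellet with the compost residue, bead-beat, and purify the DNA.

Even this leaves much DNA behind, especially from gram-positive organisms such as enterococci, so the baseline is a recovered signal and not a complete count. Cells that have spent weeks in the pile may also detach less readily than fresh ones, and the advantage has not been shown for them.

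Published experience differs among laboratories, which makes a preliminary comparison part of the method. Take nine aliquots of the compost, preferably with kit lots that will last the whole run. Separate six, lysing three pellets alone and three with their residue. Wash the remaining three to remove extracellular DNA and lyse them whole. Quantify native 16S in each by qPCR, with a diluted reaction to expose inhibition.

Choose the better separated preparation if it outyields whole lysis, and otherwise retain the customary extraction. Use that one procedure from day zero onward, and start the run once the baseline stands comfortably more than a thousandfold above the quantification limit.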